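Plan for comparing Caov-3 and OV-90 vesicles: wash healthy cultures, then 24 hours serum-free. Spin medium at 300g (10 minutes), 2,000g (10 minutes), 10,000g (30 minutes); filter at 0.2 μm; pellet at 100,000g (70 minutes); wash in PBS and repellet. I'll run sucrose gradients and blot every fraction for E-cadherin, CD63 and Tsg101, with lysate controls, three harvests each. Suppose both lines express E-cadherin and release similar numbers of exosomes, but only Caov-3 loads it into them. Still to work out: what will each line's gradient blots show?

Let's start with what reaches each gradient. The early spins and filter remove cells and most large fragments, the wash removes most soluble protein, and the exosomes then band by density. With similar release and matched inputs, we should recover broadly similar amounts from both lines.

Now we ask what else could differ between them. If Caov-3 tolerated serum withdrawal less well, its debris could carry E-cadherin into the preparation, and that error would not cancel. Small membrane fragments can pass the filter and overlap exosomes in density. Conversely, OV-90 debris could put a band where we expect none. To change the comparison, though, enough fragments would have to survive all the clearing steps and rival the real cargo signal in the marker-positive fractions. From healthy cultures after only 24 hours, we would expect a faint background at most. Viability at harvest and a calnexin blot would check this cheaply.

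We should also consider shed E-cadherin, since either line could release the roughly 80 kDa ectodomain regardless of exosome loading. Free ectodomain pellets poorly at 100,000g and is diluted again by the wash. Any remainder should stay near the loading zone, so it is unlikely to mimic a vesicle peak.

We therefore expect both lines to show CD63, as a broad smear around 30–60 kDa, and Tsg101, at about 45 kDa, peaking together at roughly 1.13–1.19 g/mL. In Caov-3, E-cadherin should peak in those same fractions, at about 120 kDa if full-length. In OV-90, it should be absent or near background across the gradient despite clear exosome markers. Both lysates should be E-cadherin-positive, showing that the difference lies in loading. Marker intensities need not match exactly, because their abundance per vesicle can vary between lines.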